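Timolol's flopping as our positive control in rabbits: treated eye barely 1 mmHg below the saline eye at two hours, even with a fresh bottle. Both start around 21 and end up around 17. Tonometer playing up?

Probably not. Both eyes fall by about 4 mmHg, so my best bet is that timolol is being absorbed systemically and lowering pressure in the saline eye too. That is well recognised in rabbits and hides the effect in a between-eye comparison.

- To test for a contralateral effect, give the same rabbits saline in both eyes after about a week's washout, at the same clock times. If pressure stays near 21, timolol is working, and you need separate vehicle animals or a crossover.
- If pressure still falls to 17, suspect handling stress at baseline or daily rhythm. Acclimatise them to tonometry for several days, use gentle restraint and repeat baselines until stable.
- If the difference from vehicle remains small, you may be seeing the modest response typical of normotensive rabbits. Timolol tends to work better in their dark phase, when sympathetic tone and aqueous flow are higher.

Next run, use 25 to 30 µL of 0.5% timolol, press over the inner canthus for a minute to limit drainage, and measure at 0, 0.5, 1, 2, 4 and 6 hours. Compare change from baseline against the vehicle-only session.

If you need a bigger window, try brimonidine, which also affects the fellow eye, or an ocular hypertension model. I'd only chase the tonometer if triplicates scatter by more than 2 to 3 mmHg.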